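When does a ranking reflect the wrong property?

Searches for excitatory synapses rank neuron pairs by how much one cell's spikes reveal about the other's. A spike that foretells silence is informative too, so many leading pairs have no connection. Discarding the negatively correlated pairs improves the list.

Microscopists judge whether two proteins lie together by correlating their images. At super-resolution, a scarce protein gives sparse, noisy dots, which probably depress the correlation. A rise in abundance can then resemble a move closer together.

Each score responds to a trait that nobody meant to rank.

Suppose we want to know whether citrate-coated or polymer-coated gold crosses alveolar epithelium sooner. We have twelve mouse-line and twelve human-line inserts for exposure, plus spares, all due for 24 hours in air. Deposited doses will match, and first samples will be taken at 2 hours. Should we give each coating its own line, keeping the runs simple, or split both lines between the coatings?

The first design ties the comparison to everything that distinguishes the lines, and any trait that raises the readout will be booked to a coating. Like protein abundance, surface liquid depth varies in the background, sometimes severalfold between lines. A thin layer concentrates particles close to the cells and probably hastens early crossing, so its coating would look faster. Nothing like the neurons' negative sign marks this contribution for removal, so it must be balanced by design.

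1. Split both lines between the coatings, and compare coatings within each line.
2. Remove apical medium on a fixed schedule.
3. At exposure time, pipette the liquid from about ten unrinsed spares per line. Depth in µm is 10 × volume (µL) / area (cm²). Below 10 µm, use confocal imaging.
4. Collect two apical rinses, cells and basal medium separately at 2 and 24 hours.
5. Report depths beside the kinetics, and don't attribute a lag between lines to their cells until it persists at equal depth.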